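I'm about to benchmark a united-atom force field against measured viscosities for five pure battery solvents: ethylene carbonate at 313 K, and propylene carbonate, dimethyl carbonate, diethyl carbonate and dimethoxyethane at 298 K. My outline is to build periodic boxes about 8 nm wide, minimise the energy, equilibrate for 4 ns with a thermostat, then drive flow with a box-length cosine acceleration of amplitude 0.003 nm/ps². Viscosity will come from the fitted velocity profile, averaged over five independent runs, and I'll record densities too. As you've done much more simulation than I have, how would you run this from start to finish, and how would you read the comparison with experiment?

Let's ride along with a molecule. After packing and minimisation, it needs to lose its starting arrangement and find its natural spacing, so we need a barostat alongside the thermostat. Otherwise, density merely repeats our input.

Then the flow starts. Could it align our molecule and thin the liquid? Peak shear rate is Aρ/(ηk), with k = 2π/L, giving roughly 2 per nanosecond for propylene carbonate and 8 for dimethoxyethane. They reorient in roughly tens of picoseconds and a few picoseconds respectively, so shear rate times relaxation time is around 0.1 or less. Substantial thinning needs values approaching one. Our molecule forgets its orientation long before the flow can align it.

So we keep your plan. We equilibrate for 4 ns at 1 bar and the target temperature, record the plateau density, and fix the box at its mean volume. We drive each run for roughly 10 to 20 ns, thermostatting the thermal motion, discard the start-up, and fit the velocity amplitude V to obtain η = Aρ/(Vk²). We can read the five-run means as low-shear viscosities, with discrepancies beyond their uncertainty chiefly reflecting the force field. Matching density but low viscosity would suggest too little friction between the smooth united atoms.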